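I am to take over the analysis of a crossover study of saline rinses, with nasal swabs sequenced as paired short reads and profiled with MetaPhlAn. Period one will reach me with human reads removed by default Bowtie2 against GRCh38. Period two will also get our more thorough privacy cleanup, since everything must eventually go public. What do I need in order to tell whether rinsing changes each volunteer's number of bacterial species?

I need matching filters, or processing could masquerade as a period effect. In nasal reads cleaned like period one, refiltering with Bowtie2 `--very-sensitive-local`, mates unpaired, removes about two-thirds of Sylph's species per sample, although composition barely shifts and simulated viral losses are negligible. That isn't established for MetaPhlAn, so I'll refilter eight period-one samples and profile both versions identically. For release, I'll use those settings against T2T-CHM13, dropping both mates if either aligns. I'll compare counts only once both periods have had the same filtering, and report its settings and reference.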